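Tamoxifen can disappear from a glass tube of liver enzymes even when the cofactor needed for its metabolism is left out. Surface binding may contribute, but why the loss varies between preparations is unknown. Calling all disappearance "metabolism" exaggerates it. In general, a total cannot be assigned to one of several contributors.

**Exercise**

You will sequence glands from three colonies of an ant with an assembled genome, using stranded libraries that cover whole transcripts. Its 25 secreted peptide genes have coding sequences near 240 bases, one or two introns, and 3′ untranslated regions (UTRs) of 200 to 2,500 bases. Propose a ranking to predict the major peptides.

**Solution**

Reads per gene, like drug lost per tube, combine a wanted contribution with another that can swamp it. Coding reads correspond to metabolism, and UTR reads to background loss. For unknown reasons, some ant peptide genes have mostly UTR reads, so whole-transcript abundance can promote a peptide that is scarcely produced. As with the tubes, no shared correction will serve.

Measure each coding sequence directly. Confirm its boundaries in genome alignments, and divide the bases aligned within it by its length. Divide that depth by the sum for all coding genes, multiply by one million, and rank the colony means. Finally, inspect the leaders' coverage, confirming reads over the mature peptide.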